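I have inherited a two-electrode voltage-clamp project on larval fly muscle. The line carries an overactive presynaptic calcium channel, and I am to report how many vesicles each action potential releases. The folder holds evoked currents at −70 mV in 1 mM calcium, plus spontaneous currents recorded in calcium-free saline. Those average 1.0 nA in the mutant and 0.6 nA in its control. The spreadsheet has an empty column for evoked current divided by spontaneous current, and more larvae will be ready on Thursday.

A spontaneous current arises whenever transmitter is released without a stimulus, and nothing guarantees that it comes from one vesicle. Hyperexcitable terminals probably release several together. Removing calcium or adding TTX abolishes the giant events but can leave the rest inflated, and clamping the muscle does nothing about that. If 1.0 nA is such a mixture, the spreadsheet could miss around 40% of the vesicles. I need a unit measured when evoked release is rare.

1. I will record the mean evoked current, I, in 1 mM calcium at −70 mV.
2. At the same holding potential, without TTX, I will lower calcium until about 80% of stimuli fail. I will start near 0.14 mM and adjust each genotype separately. The mutant may need 0.1 mM or less, because a concentration that suits controls could leave it releasing two or more vesicles at a time.
3. I will deliver about 500 stimuli, well above nerve threshold, and accept only responses at the expected latency. That should give about 100 successes, roughly 90% of them single vesicles.
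4. I will take q from the center of the first amplitude peak above the failures. Averaging all successes would include multiples.
5. I will calculate m_low = ln(trials/failures), which applies only to that saline. The mean current, with failures as zeros, divided by m_low should approximate q. A larger value would suggest that vesicles are not released independently.
6. I will report m = I/q for 1 mM calcium. A good clamp holds the driving force constant, so no correction for nonlinear voltage summation is needed.

Since the multivesicular explanation rests on indirect evidence, I cannot simply borrow the control's 0.6 nA. Lowering calcium further should increase failures without moving my peak. If it sits near the control minis, the mutant's spontaneous events are probably multiples. If it stays near 1.0 nA, the quanta really are larger and the spreadsheet's ratio will do.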